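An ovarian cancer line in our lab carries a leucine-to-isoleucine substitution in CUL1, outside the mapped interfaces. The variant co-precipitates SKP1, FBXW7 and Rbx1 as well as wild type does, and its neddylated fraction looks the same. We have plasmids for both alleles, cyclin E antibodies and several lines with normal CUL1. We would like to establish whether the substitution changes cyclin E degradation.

A cyclin E band reflects a balance between production and removal. In a simple steady-state model, S = p/(b + A × R × T), where p is production, b is background loss, A is assembled, neddylated ligase, R is substrate recruitment and T is ubiquitin transfer.

The existing blots constrain only A. Calling the variant neutral assumes that R belongs to FBXW7 alone, but a scaffold can influence it too, even through a mild, distant substitution. If R approaches zero, a perfectly assembled ligase removes almost nothing. Each step follows from this model.

1. Measure the whole product. Express vector, wild type or variant with matched CUL1 and FBXW7 levels, titrated below saturation. Using normalized bands, compute (S_vector − S_variant)/(S_vector − S_wild-type). Normal function gives one and no function gives zero. The denominator must be clearly positive for the test to apply.

2. Isolate R, the crucial unmeasured term. Bound substrate depends on both affinity and supply, so accumulated cyclin E can offset poor binding. Equalize supply with a short proteasome block, precipitate FBXW7, and compare cyclin E per recovered FBXW7 across the three conditions.

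3. Assign the defect. Normal A with low R suggests faulty capture. Normal A and R with failed degradation directs attention to T.

4. Remove the ligase term in the ovarian line and the normal lines. Deplete CUL1 and FBXW7 separately, and inhibit GSK3, which phosphorylates the degron. S should rise toward p/b, but cannot rise if it is already there. A flat response to verified treatments therefore suggests prior inactivation. Check FBXW7 and the degron for mutations as well.

5. Separate production from removal by measuring mRNA, half-life and ubiquitination, with degron-mutant cyclin E as a negative control. Correcting the allele would test causation.

Experimental support for scaffold effects on R is slight, and their structural basis is unknown. Low R may explain only part of a defect, and other substrates need their own tests.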